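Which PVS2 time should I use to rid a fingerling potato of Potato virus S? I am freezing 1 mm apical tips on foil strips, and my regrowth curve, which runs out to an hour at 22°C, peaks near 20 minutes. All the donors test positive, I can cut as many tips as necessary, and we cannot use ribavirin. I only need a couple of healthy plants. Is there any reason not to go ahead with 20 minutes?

Yes, because your curve shows how to keep cells alive, and that probably includes infected ones. For this virus, go far past the peak, to where just 3–5% of frozen tips produce shoots.

Try 120, 135 and 150 minutes at your present temperature, freezing every group. Keep the intervals that narrow, because regrowth can collapse within a quarter of an hour. Score real shoots, as a plate can look quite green while yielding almost none.

You might be tempted to cut the soak to a few minutes and let ice do the killing. Expect that to give fewer plants that are still infected. The same goes for stopping where about half regrow, and a long soak without liquid nitrogen also leaves the virus behind.

Allow roughly one clean plant per 60 tips. For 95% odds of getting at least one, ln(0.05)/ln(1−1/60) comes to about 180 tips, so cut considerably more for two. Support for this approach is slim, so check every plant by RT-qPCR after three months and recheck negatives after another three under glass.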